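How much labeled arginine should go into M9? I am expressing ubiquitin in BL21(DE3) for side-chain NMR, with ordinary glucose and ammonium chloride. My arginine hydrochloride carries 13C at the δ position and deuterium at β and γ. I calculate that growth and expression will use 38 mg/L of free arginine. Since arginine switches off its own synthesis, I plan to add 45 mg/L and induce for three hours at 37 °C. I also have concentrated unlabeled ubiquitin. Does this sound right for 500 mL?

BL21(DE3) is not an arginine auxotroph, so you are relying entirely on feedback inhibition to keep unlabeled arginine out. Expect to need about twice your estimate. The dose response is S-shaped, with little labeling up to about 40 mg/L and over 85% at 80–120 mg/L. Your 45 mg/L is near the foot of the rise.

Use 80 mg/L, which means 48 mg of hydrochloride in 500 mL, or 100–120 mg/L for extra margin. If you are short, shrink the culture and keep the concentration. Add it at OD600 0.6 and induce half an hour later.

This has not held in every lab, so verify your batch. Record 1H–13C HSQCs of both proteins. Take the mean labeled-to-reference height ratio of the methyl peaks as s, and each arginine Cδ–Hδ ratio as R. Look near 43.5 and 3.1 ppm, allowing about −0.2 ppm in carbon for deuteration, and skip noisy reference peaks. Average 0.011 × R/s to estimate the labeled fraction. It is approximate because deuteration narrows lines and can inflate heights.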